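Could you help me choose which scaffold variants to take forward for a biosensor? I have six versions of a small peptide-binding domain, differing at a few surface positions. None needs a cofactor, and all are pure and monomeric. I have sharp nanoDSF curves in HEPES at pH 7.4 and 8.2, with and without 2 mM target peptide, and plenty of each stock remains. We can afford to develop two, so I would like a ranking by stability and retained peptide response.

Check the baselines before ranking anything. Surface histidines, carboxylates and terminal amines can collect metal such as zinc from reagents, and metal bound to the folded state raises Tm. Your variants differ at the surface, so the apparent winner could simply be the best metal scavenger. Sharp curves cannot exclude this. How often it matters is not established, so test all six.

1. Divide each stock, leaving half untreated.
2. Wash Chelex resin and equilibrate it in assay buffer until the pH holds, since fresh resin is alkaline.
3. Gently mix protein, buffer and peptide separately with about 50 mg of resin per mL for an hour. Do not skip the peptide, because a 0.1 mol% impurity at 2 mM returns 2 µM metal to the sample.
4. Remove the resin, transfer to metal-free plastic, and recheck pH and protein concentration.
5. Melt treated and untreated samples, with and without peptide, in triplicate at both pH values. Match concentration and ramp rate.
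6. Calculate Tm(untreated) − Tm(treated) for each variant. If this clearly exceeds replicate scatter, confirm that about 1 mM EDTA gives a similar Tm to the resin and that a second treatment lowers it no further.
7. For affected variants, add back about one equivalent of the suspected metal. Recovery argues for metal removal rather than damage, and ICP-MS can identify the element.
8. Calculate each peptide response as Tm(treated, with peptide) − Tm(treated, alone).

Now rank by treated Tm at the pH closest to the sensor's working conditions, and advance the two most stable variants that retain a clear peptide shift. State the treatment with the ranking, and label your existing values "as purified". If neither resin nor EDTA moves any Tm, exchangeable metal is unlikely to matter and your existing curves can support the choice.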